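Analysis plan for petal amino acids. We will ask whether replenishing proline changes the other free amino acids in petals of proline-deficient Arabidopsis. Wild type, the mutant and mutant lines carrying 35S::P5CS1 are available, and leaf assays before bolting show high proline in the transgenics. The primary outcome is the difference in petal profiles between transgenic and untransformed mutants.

Half of each genotype will receive 100 mM NaCl twice weekly from the beginning of flowering until final harvest. The transgene can become silent at flowering, so water alone could erase our contrast, and excluding affected lines could exclude everything. Salt can restore floral proline.

Because evidence is limited and comes from pollen research, we will verify recovery in at least three inflorescence samples per group, and in petals. A null result will count only if salted transgenics clearly exceed salted mutants in proline and approach unsalted wild type.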